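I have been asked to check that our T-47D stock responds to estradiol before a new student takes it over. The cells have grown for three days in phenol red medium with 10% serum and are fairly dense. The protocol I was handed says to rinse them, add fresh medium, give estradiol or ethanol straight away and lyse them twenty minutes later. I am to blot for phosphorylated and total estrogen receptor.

Most people would simply pipette the hormone stock into the dishes, and I think that is right here. I would hesitate in a growth assay lasting days, where factors secreted into unchanged medium blunt the estradiol response and call for sparse seeding and daily replacement. But my cells are rinsed, given fresh medium and lysed twenty minutes later, which leaves almost no time for conditioning. I will dose once, match the ethanol in the controls, and compare the ratio of phosphorylated to total receptor between treatments as the protocol describes.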